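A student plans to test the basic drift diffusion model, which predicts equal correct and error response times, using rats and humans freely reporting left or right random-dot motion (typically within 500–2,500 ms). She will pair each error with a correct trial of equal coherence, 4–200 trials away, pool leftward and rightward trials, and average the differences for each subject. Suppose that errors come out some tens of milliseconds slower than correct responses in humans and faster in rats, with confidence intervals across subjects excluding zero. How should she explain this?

My first thought is the standard account, in which drift varying between trials gives slow errors and a varying starting point gives fast ones. But the equal-time prediction assumes an unbiased process, so I need to know whether a fixed side preference could produce tens of milliseconds after pooling.

For a rough calculation, I take bounds at ±1, unit noise and a drift of 1 per second, giving about 88% accuracy and 760 ms decisions. If I shift the start 0.2 towards the right, rightward responses take about 635 ms and leftward ones 870 ms. Around 72% of errors are rightward, against 53% of correct responses, so pooled errors come out about 40 ms faster.

If I instead add a constant rightward drift of 0.3, the two stimuli give drift magnitudes of 1.3 and 0.7, with decision times near 660 and 860 ms. The slower condition supplies about three quarters of the errors, so pooled errors are about 55 ms slower. In both cases the subject chooses right only about 56% of the time, an entirely ordinary preference. Left-biased subjects give the same signs, so averaging across subjects does not cancel the effect, and the confidence intervals offer no protection.

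I also wonder about fluctuating engagement. Nearby pairing removes slow changes across sessions, though some faster variation could survive a 200-trial gap. It does nothing about a fixed bias.

I would tell her that the result contradicts the unbiased model but does not yet establish trial-to-trial variability or different decision mechanisms between species. Fixed drift bias in humans and fixed starting bias in rats could each suffice. She should reanalyse by side: matching stimulus direction removes a pure drift-bias effect, while matching response side removes a pure starting-bias effect. Since both may coexist, she should fit both per subject and invoke variability only for differences that this model cannot reproduce.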